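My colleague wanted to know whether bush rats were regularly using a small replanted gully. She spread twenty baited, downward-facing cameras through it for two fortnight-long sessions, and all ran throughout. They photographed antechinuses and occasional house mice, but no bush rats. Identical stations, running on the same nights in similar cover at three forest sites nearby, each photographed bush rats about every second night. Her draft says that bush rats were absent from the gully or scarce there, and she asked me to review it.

A hasty report would go wrong by arguing that cameras able to record mice must also record any resident rats. Other species demonstrate that a camera triggers, but they cannot show that the target will walk under it. That matters whenever the target's response to the setup is unknown, or when it seldom visits even where it lives.

Neither applies here. Bush rats themselves came readily to identical stations, in similar cover, on the same nights. Her ordinary reading of the blank is sound, and I would finish the report in the usual way.

1. Confirm the effort from the log. Twenty cameras working for 28 nights provide 560 camera-nights.

2. Have any doubtful rodent images looked at again, since one confirmed bush rat would establish presence.

3. Tabulate independent events by species and site, using a consistent rule such as a ten-minute gap, and include the forest records.

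4. Give the chance of detection beside the zero, using P = 1 − (1 − p)^n. With a nightly probability p near 0.5 and n of 560, P is effectively 100% for a population like those in the forest. The lower confidence limit on so many records leads to the same answer. Even a rate fifty times lower gives more than 99%.

5. Keep the wording "absent or scarce". The formula assumes constant, independent detection, and repeat visitors or patchy use make it optimistic. Her coverage of the whole gully in two sessions helps, although a passing individual could still have been missed.

Other teams have had mixed results with cameras, so anyone borrowing this design for another species or habitat should check it on occupied ground. Her survey already contains that evidence. I see no reason to add live trapping or to call the result inconclusive, and I recommend accepting her conclusion.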